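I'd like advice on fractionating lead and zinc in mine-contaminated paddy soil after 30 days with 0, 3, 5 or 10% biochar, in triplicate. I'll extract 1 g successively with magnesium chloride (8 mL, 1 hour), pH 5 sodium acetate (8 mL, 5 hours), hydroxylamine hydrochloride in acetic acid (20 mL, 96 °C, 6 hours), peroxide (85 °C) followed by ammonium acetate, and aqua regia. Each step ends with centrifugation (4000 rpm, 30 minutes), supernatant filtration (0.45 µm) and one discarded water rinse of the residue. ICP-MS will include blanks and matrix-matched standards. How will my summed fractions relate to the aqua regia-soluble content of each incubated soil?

Let's follow the lead and zinc through the tube. Neither is volatile under these conditions, and anything that dissolves and then readsorbs is passed to a later step. Because we finish with aqua regia, such redistribution changes the profile but hardly changes the sum. Metal locked in resistant silicates is largely missed by both measurements. A real deficit needs a route out of the tube.

The discarded rinses are one route. We might leave roughly 0.5 mL of an 8 mL extract in the pellet, or about 6% of that fraction. However, if we multiply concentration by the full extractant volume, we have already counted that dissolved metal. The rinse then loses only newly desorbed metal and suspended fines, probably a few percent of the total at most.

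The filters are the other route. Biochar can float or resist pelleting, taking sorbed metal onto the membrane, and this loss could grow with dose. Still, a month in wet soil waterlogs much of the char, and a 30-minute spin should collect most of it. As a rough illustration, if char held a quarter of the metal and we lost a tenth of it, the sum would fall by only 2.5%. A 10% deficit would require losing about 40% of that char, which should be obvious as a floating layer or black filter deposits. If we see those, we should return the solids to the tube.

So we should expect the sums to approximate the aqua regia-soluble content at every dose, probably slightly low, with roughly 90–105% recovery allowing for analytical scatter. We can confirm this by directly digesting each incubated mixture on the same dry-mass basis. Each needs its own reference, because 10% clean biochar lowers the concentration per gram by about a tenth through dilution alone.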